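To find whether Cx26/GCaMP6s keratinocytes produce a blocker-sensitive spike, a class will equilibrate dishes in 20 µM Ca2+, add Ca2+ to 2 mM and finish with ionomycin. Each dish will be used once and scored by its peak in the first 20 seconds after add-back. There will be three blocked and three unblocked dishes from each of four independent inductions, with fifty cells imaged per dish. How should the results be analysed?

Carry-over from earlier stimulation is excluded because every dish is fresh. The strong deprivation does resemble a known difficulty, in which preparing cells to admit more of something weakens their later response to it. In these keratinocytes, 20 µM Ca2+ can abolish the wave at 2–3 minutes, possibly an intracellular amplification, and so greatly reduce a ten-minute integral.

That loss matters only if the score includes the wave. It may well occur here, but the spike persists, and scoring ends at 20 seconds.

The class can keep its buffer and analyse as usual. Average the baseline-subtracted fluorescence across cells, and divide each dish's early peak by its ionomycin peak. Then average the three dishes per treatment within each induction. Compare the four resulting pairs, reporting the mean difference and its confidence interval.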